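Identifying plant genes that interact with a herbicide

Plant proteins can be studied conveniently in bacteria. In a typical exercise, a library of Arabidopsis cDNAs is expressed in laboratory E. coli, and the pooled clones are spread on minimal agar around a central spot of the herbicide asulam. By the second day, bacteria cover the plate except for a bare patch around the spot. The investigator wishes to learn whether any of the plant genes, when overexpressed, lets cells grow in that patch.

The compound's chemistry should guide the reading time. Asulam is a sulfonamide that blocks folate synthesis. With antibacterial sulfonamides, resistant E. coli may remain partly inhibited and take about a week to form colonies. The surrounding lawn experiences little inhibitor, so stopping when it looks complete risks discarding real positives. A bare patch on day two is inconclusive.

Because the timing for asulam and cDNA clones is not established, it must be measured. Incubate library plates beside empty-vector plates for at least seven days, prevent drying, and count colonies in the patch daily. Subtract the control count, which reflects spontaneous mutants and fading inhibition, and score when the difference reaches a plateau.

Sequence inserts from up to about 48 colonies per plate and retain genes recovered from at least two. Mix each candidate 1:500 with the control strain and repeat the assay for the same duration. Recovery in three or four of four colonies is strong confirmation. A patch that remains bare shows only that no protective clone was detected under these conditions.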